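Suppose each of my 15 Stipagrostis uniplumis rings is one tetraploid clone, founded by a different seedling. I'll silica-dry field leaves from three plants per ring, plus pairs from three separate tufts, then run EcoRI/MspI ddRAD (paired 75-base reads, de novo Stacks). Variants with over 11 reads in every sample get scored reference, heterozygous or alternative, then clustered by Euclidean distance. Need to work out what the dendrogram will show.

I'm really measuring allele calls at shared restriction fragments, so I first wonder whether fungi or bacteria on the leaves could contribute. They will supply some reads, but their sequences should mostly assemble into separate loci, and those would need over 11 reads in all 51 samples to survive. Few will, leaving plant variants dominant.

Next I consider sampling from four haplotypes. An allele present in one copy is missed entirely in 12 reads about 3% of the time, and a diploid caller may also reject it when it is sparsely represented. Most retained sites will be deeper than that minimum, though. I'd roughly expect a few percent of calls to differ between clonemates, against tens of percent between sexually produced founders. Collapsing dosage into one heterozygous class loses some information without closing that gap.

If rings weren't clones, ringmates would lie much further apart than the same-tuft pairs, which show me the noise floor.

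Under your supposition, I expect 15 distinct clusters of three, each joining at a low but nonzero height similar to the tuft pairs, with longer branches between rings. The three tufts should form their own pairs. Euclidean distance takes a square root, so even a tenfold difference in mismatches will appear only about threefold in height.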